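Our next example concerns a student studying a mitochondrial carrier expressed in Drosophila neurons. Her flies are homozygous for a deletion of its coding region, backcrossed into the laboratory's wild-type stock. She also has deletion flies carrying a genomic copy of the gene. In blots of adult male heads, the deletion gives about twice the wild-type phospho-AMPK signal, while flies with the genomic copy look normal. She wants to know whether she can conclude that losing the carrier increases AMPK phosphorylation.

A doubling in fly heads deserves a moment's thought about how the gene was removed. When Gal4 drives an RNAi hairpin in neurons, phospho-AMPK can rise by that much even if the hairpin targets nothing in the fly. Such experiments need a driven non-targeting hairpin as their baseline. But she used a deletion, and none of her flies expresses a hairpin. Her wild-type stock is the right reference, and she can proceed with the ordinary analysis.

First, she rears the three genotypes together on the same food and collects males of the same age at the same time of day. She takes several independent pools of heads per genotype and freezes them quickly, because phosphorylation can change during handling.

Second, she prepares lysates with phosphatase inhibitors and puts every genotype on each gel. She measures phospho-AMPK, total AMPK and a loading control, keeping the bands within the linear range of detection.

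Third, she divides phospho-AMPK by total AMPK for each sample. She also checks total AMPK against the loading control, which tells her whether the amount of kinase has changed.

Fourth, she divides the deletion's mean ratio by the wild type's, tests that contrast and reports its confidence interval. Each independent pool counts as one replicate, however many times she loads it.

Finally, she compares the rescued flies directly with the deletion flies. A return toward the wild-type level ties the change to the missing gene, since a nearby mutation could have survived backcrossing.

If the increase and the rescue hold across replicates, she can conclude that losing the carrier raises AMPK phosphorylation in heads. She reports the fold change as measured, with no further control crosses.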